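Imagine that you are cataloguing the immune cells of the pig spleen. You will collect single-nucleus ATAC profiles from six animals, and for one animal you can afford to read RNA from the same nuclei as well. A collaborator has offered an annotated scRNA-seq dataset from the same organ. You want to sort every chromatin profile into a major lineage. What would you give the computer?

Most of you would hand it the peak matrix and use the doubly measured nuclei as a bridge. The bridge is a good idea. But in healthy human bone marrow, peaks produce more wrong lineage calls than gene activity does, whether you run Seurat or partial least squares. Perhaps pooling by gene quiets the noise in sparse counts. Perhaps peaks just need better tuning or a larger bridge.

For pig spleen the advantage is unsettled, so treat it as a starting bet. Sum fragments over each gene and, by convention, 2 kb upstream. Define and normalize those features identically in bridge and query. Build the bridge's ATAC reduction from them, project the query in, and transfer the labels.

To test the bet, obtain a second multiome batch and label both from RNA, using the reference's names. Predict each through the other from ATAC alone, with each input, and compare per-type and mean errors. That tells you which input wins, though not why. Go with gene activity unless peaks consistently do as well or better.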